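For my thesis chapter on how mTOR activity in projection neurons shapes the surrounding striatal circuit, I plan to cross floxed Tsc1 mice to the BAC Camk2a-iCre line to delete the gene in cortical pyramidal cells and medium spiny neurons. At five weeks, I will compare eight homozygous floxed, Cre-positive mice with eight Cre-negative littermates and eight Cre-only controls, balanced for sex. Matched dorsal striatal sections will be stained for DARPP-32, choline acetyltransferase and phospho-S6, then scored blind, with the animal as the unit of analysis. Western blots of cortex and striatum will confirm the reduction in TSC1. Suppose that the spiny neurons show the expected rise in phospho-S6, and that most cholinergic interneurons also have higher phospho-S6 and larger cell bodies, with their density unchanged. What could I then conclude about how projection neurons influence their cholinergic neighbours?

Higher phospho-S6 and a larger cell body are just what we would expect in a neuron that had lost Tsc1 itself. So your interpretation depends on whether those cholinergic cells still have the gene.

Camk2a is much more strongly expressed in spiny neurons, but deletion does not stay proportional to promoter activity. Once both alleles have recombined, extra Cre deletes nothing further. A cell with weak or brief expression can therefore end up just as null as one with plenty, and yours have five weeks in which that could happen. A BAC transgene also need not follow the endogenous pattern exactly. I don't know what fraction of cholinergic cells this line would hit, but I consider it a serious risk, and negative Cre staining at five weeks would not exclude earlier deletion.

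Your design deals well with other explanations. The Cre-only mice cover effects of the transgene, while blind scoring and analysis by animal guard against bias and inflated significance. Unchanged density argues against selective loss of small interneurons. None of that tells us where recombination happened, though. Nor will the Westerns, because cholinergic cells make up only a percent or two of striatal neurons, and the blot would look much the same whether or not they retained TSC1.

A Cre reporter would help, but it is a different locus and may recombine more or less readily than Tsc1. The more direct evidence is an in situ probe confined to the floxed exons, combined with choline acetyltransferase labelling and compared with your Cre-negative littermates.

As it stands, you could conclude that cholinergic interneurons are enlarged and show increased mTORC1 signalling in these mutants, but not that projection neurons caused it. Keep the cross, and run that probe on the first animals before building the chapter around a neighbour effect. If the enlarged cells have lost the exons, their own deletion is the simplest explanation. If they retain normal signal, you have good evidence for an indirect effect, although it could come from cortex, spiny neurons or other recombined inputs.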